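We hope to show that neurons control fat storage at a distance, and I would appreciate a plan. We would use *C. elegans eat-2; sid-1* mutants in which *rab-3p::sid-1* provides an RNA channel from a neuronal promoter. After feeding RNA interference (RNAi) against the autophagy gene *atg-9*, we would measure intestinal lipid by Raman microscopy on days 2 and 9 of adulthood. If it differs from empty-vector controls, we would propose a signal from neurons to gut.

Your proposal requires the gut's own *atg-9* to be untouched. In *eat-2; sid-1* animals, however, *rab-3p::sid-1* makes the intestine respond to RNAi. The lipid could therefore change through knockdown in the very cells you image.

Begin with three strains: yours, its unrescued parent and one with intact RNAi. Grow each from hatching on empty vector and on RNAi against *elt-2*, an intestinal gene needed for growth. Add *bli-3* and *unc-112* plates to check skin and muscle.

If the intact strain grows normally on *elt-2*, repair the RNAi and start again. If the parent is stunted, replace that background. If yours is stunted while the parent thrives, even young guts respond, and you need another strain to argue for a distant signal.

If only the intact strain responds, next try silencing a fluorescent gut reporter on days 2 and 9. Compare yours with the parent, correcting with reporter-free worms of matching age. Additional silencing means leakage. The parent silences gut green fluorescent protein on its own, so matching values support specificity only when there is room for a further decline.

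Finally, check that *atg-9* RNAi leaves the parent's lipid unchanged, and run it in an intestinal RNAi strain with the same *eat-2* background. A similar shift there means local action could explain your images. No shift despite verified knockdown argues against the gut acting alone.

"Does anyone know why a neuronal construct would do this?"

The likely reason is that the transgene is expressed in the intestine, but that is an inference. In wild-type worms, a *rab-3* reporter is visible in the gut from about adult day 5 through at least day 10. That does not date the RNAi leak, so test both your ages. Until you exclude the gut, assign the effect to neurons, intestine or both.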